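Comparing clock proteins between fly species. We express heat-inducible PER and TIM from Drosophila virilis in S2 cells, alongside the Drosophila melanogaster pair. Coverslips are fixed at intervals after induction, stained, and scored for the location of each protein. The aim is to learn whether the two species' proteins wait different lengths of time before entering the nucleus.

1. First run the melanogaster pair with constitutively expressed, full-length importin α1 or empty vector. Some S2 sublines appear short of this import factor, which could conceal species differences.
2. Compare onset and final nuclear fraction, because earlier or fuller entry with importin indicates limiting import capacity.
3. If capacity is limiting, give both pairs a fixed importin dose. Keep unsupplemented wells, since excess could hide differences and the virilis response needs checking.
4. Confirm timing claims in pacemaker neurons, because importin α1 does not appear to limit period in melanogaster.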